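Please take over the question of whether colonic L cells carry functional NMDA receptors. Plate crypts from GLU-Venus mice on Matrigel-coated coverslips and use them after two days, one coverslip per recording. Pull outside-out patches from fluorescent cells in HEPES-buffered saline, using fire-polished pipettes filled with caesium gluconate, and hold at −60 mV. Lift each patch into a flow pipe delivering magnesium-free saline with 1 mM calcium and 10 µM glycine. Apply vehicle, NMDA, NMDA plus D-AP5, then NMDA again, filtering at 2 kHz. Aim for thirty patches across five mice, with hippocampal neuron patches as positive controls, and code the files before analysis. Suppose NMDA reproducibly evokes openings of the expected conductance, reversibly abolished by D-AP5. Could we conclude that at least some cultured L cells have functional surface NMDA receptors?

An opening in this experiment has to be traced to both a particular receptor and a particular cell. The membrane comes from a cell selected by Venus expression under the proglucagon promoter, which identifies L cells in colonic crypt cultures. Accidentally patching a neighbour is possible, but is an unlikely explanation for reproducible responses across five mice. Enteric neurons are also an improbable source, since the pipette seals directly onto a visible fluorescent cell.

NMDA could, in an intact culture, stimulate another cell to release something that opens a different channel. Excising the patch and lifting it into flowing solution largely removes that route. Calcium entering through NMDA receptors might activate secondary channels, but this would itself require functional receptors, and caesium suppresses most potassium currents. Glycine could open chloride channels, yet it is present in the vehicle too, and those openings should not depend on NMDA or disappear in D-AP5. Flow artefacts are covered by the vehicle application, while recovery on the final application separates antagonism from rundown or patch loss.

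The recording conditions suit the signal. Glycine supplies the required coagonist, and omitting magnesium relieves block at −60 mV. A conductance of roughly 50 pS would give about 3 pA, readily resolved at 2 kHz. Brief openings may be missed, and sparse receptors may be absent from many patches, but these losses would weaken a negative result without manufacturing a positive one. An outside-out patch forms from plasma membrane, so internal receptors are an unlikely source. Isolation and two days on Matrigel could alter expression, and physiological magnesium could restrict activity, but the proposed claim concerns only cultured cells and says nothing about hormone secretion or the intact colon.

The work should go ahead as planned. Reproducible NMDA-evoked openings of the expected conductance, reversibly abolished by D-AP5, would support with high confidence the conclusion that at least some cultured L cells carry functional surface NMDA receptors, with little risk of another explanation.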